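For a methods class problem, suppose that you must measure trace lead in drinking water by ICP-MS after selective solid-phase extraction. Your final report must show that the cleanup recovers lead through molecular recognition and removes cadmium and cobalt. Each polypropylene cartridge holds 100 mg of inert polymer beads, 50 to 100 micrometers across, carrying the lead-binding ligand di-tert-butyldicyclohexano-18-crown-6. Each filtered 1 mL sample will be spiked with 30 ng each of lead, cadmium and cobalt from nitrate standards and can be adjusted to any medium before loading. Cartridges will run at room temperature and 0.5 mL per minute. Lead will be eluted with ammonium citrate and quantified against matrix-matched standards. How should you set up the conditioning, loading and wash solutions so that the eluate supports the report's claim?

The usual choice for this ligand is dilute nitric acid throughout, and the chemistry supports it. The crown is neutral, so it takes up lead together with two counterions. Nitrate at about 1 M drives that extraction, while cadmium and cobalt bind the crown poorly.

Could another medium serve better? Water or a neutral buffer would supply too little nitrate and could encourage adsorption on surfaces. Hydrochloric acid would introduce chloro complexes of lead and cadmium. Acid will not disable this ligand as it would an amine or carboxylate chelator, because ether oxygens are very weak bases.

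Capacity is not a concern with 30 ng of lead on 100 mg of resin, and 1 mL of drinking water should contain too little potassium or calcium to compete seriously. Matrix-matched standards handle citrate's effect on the signal.

What remains is the claim about mechanism. An eluate containing only lead shows selectivity, but attributing it to the crown assumes that the support does not retain lead itself. Citrate would release lead from either kind of site. Here, however, the beads are stated to be inert, and 1 M acid suppresses binding to stray weak-acid sites. That argument holds only while the bed stays acidic, so rinsing with water before elution would weaken it and could also lose lead.

I would therefore condition with 5 mL of 1 M trace-metal-grade nitric acid, adjust the spiked sample to 1 M nitric acid, load it, and wash with 5 mL of the same acid. Then expel the residual liquid and elute with about 10 mL of 0.1 M ammonium citrate near neutral pH, so that leftover acid does not keep the citrate protonated. Collect the load effluent, wash and eluate separately, and measure all three metals in each, correcting for the unspiked sample.

Because the report explicitly claims molecular recognition, take one precaution and run the same solutions through ligand-free beads, which turns their inertness into a measurement. I expect, with high confidence, that lead will pass through those beads but appear almost entirely in the crown cartridge's eluate, with cadmium and cobalt leaving in the load and wash.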